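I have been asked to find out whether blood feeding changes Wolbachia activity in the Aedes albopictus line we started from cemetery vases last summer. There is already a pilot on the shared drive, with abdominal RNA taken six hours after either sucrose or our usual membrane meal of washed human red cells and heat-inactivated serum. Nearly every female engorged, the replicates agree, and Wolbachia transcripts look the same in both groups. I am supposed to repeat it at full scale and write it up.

Before I order anything, I should look at what those females ate. Their serum had been heated, which disables complement and alters other components that would otherwise keep acting in the midgut for hours. Heating can shift hundreds of host genes and erase an early rise in Wolbachia transcripts. A bigger repeat would only describe the processed meal more precisely. For now I can write "no detectable change after a meal containing heat-inactivated serum." To say anything about blood, I need a matched unheated group.

First I will confirm that the line still carries Wolbachia. Then I will split each donor's serum, making sure the supplier has not already heated it. Half gets 56°C for 30 minutes, and half stays fresh or is promptly frozen. Each goes 1:1 with the same washed cells. A hemolysis assay will tell me whether complement is active. If I end up using plasma, I must record the anticoagulant, since EDTA inhibits complement.

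I will feed sugar, heated and unheated meals together, starting with four pools of five abdomens each and adding more if the pilot variance demands it. I will sample at six hours and again the next day.

The libraries need ribosomal RNA depletion, because poly(A) selection loses bacterial messages. Even so, bacterial reads may be only one in a thousand. Abundance will be Wolbachia reads divided by host-mapped reads, times one million.

I want three contrasts with confidence intervals. Unheated versus sugar answers my assignment, unheated versus heated isolates heating, and heated versus sugar repeats the pilot. I will verify with RT-qPCR as 2^−ΔCt, where ΔCt is groEL Ct minus RP49 Ct, and use DNA qPCR to separate more bacteria from more transcription.

The evidence for this effect is narrow and complement is an unproven cause, so I must measure its size in our line.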